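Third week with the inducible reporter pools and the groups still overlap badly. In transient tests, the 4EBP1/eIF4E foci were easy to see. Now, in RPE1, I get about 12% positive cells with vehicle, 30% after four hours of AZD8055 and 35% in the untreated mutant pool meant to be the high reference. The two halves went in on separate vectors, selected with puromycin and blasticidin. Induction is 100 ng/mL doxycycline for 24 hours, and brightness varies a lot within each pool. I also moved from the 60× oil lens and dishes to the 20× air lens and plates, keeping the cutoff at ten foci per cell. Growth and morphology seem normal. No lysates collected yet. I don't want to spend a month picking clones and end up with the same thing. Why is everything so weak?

My best bet is that many cells aren't expressing both halves at a useful level and ratio. Double resistance doesn't guarantee double induction, and very bright cells can form foci regardless, which could explain your vehicle background.

Imaging is the next suspect, since the 20× air lens will miss or merge small foci. Image the same vehicle, AZD8055 and mutant cells with both lenses on glass. If 60× restores the separation, use a higher numerical aperture or score the fraction of fluorescence in foci, resetting the cutoff from your controls.

Also bin your existing cells by brightness, for each half if they have separate colors. If the groups separate within one range, sort for that range. If most cells are too dim, try 100 to 1,000 ng/mL doxycycline for 24 and 48 hours.

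If your mutant is T37A/T46A/S65A/T70A, it may still respond to mTORC1 and read low untreated. This may not hold in every system, so give it AZD8055 too. If it climbs, change the remaining 4EBP1 serines and threonines to alanine and check that this version scores equally high with and without drug.

Collect lysates alongside and blot for both halves, phospho-4EBP1 T37/46 and phospho-S6K. This will reveal a scarce or cleaved partner and confirm that the drug worked.

Hold off on clones until some subset of the drug-treated mutant pool is mostly positive. If one half is consistently low, reintroduce it or put both on one vector. If you then need clones, screen a couple dozen from the sorted pool with and without drug before expanding.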